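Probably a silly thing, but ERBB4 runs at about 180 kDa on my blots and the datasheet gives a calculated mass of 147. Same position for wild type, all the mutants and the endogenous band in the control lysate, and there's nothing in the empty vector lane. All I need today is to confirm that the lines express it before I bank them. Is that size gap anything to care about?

No, about 180 kDa is where full-length ERBB4 normally runs. The 147 kDa figure counts only the amino acids, and the receptor is heavily glycosylated, which slows it on a gel. The matching endogenous band and blank empty vector lane give you the confirmation you need, so go ahead and bank the lines.

Save the blot with your freezing records and note the passage number, so you have a reference for expression after thawing.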